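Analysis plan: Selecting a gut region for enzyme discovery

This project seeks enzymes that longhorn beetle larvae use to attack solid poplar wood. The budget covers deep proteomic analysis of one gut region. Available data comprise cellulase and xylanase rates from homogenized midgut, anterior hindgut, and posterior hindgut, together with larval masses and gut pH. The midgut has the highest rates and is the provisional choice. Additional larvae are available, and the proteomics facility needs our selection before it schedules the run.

Selection will rest on activity in the luminal contents. The existing rates include wall enzymes, which in the midgut are separated from wood by the peritrophic membrane and probably finish off soluble fragments. The wall can hold most of a midgut's activity, so following those rates could spend the budget on proteins that never contact wood.

Sampling. Each replicate will comprise two weighed larvae. Each compartment will be opened lengthwise in its own dish, in about 100 µL of cold buffer at luminal pH. We will open the peritrophic membrane, rinse without scraping, and collect the fluid with all particles. Walls will go into separate tubes before any disruption.

Extraction. Samples will be bead beaten and centrifuged at 20,000 × g for 10 minutes at 4°C. To recover bound enzymes, pellets will be washed with protease inhibitor solution, extracted in mild lysis detergent for 10 minutes on ice, and clarified. Both extracts will be assayed on microcrystalline cellulose and xylan at regional pH against matching blanks.

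Calculation. Activity will equal (µmol reducing sugar per minute) × (extract volume / assayed volume) / (pooled body mass), summed over both extracts. We will compare the midgut lumen with the summed hindgut lumen within replicates, and tabulate walls and individual compartments separately.

Quality control. Lumen plus wall should approximate intact segments from additional larvae. Any substantial deficit will be investigated before selection. Because evidence for reversed rankings is limited and species differ, we will calculate each region's luminal share without presuming the outcome.

Decision. We will submit contents, including particles, from the region with greater luminal activity. If the hindgut leads only when summed, both compartments will be included. If neither region leads consistently, we will report the ranking as unresolved and choose on sample yield. The selection will imply nothing about lignin breakdown or the amount of wood actually digested.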